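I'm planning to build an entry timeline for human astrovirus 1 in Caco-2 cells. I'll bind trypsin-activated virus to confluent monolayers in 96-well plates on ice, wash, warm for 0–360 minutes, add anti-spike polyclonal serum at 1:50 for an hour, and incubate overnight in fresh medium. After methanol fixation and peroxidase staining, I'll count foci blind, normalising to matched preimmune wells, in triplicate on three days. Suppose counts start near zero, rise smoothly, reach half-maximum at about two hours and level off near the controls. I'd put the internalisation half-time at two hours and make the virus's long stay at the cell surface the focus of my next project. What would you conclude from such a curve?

Your curve would measure when infection stops being sensitive to serum, so its meaning depends on where the antibody can act. Anti-spike serum might only block attachment, but counts near zero at the start would show that it neutralises bound virus. Preimmune wells cover nonspecific serum effects, and secondary spread should be limited without trypsin in the overnight medium. Recovery from chilling could add a lag, though probably not two hours.

The harder issue is equating serum resistance with leaving the surface. That works well for a virus that fuses at the plasma membrane, where entry immediately puts it beyond antibody. Astrovirus is non-enveloped and enters by endocytosis, so its capsid may remain a target until the genome is delivered. If your serum hour is warm, Caco-2 cells will take up antibody, and at 1:50 enough might reach virus waiting in endosomes. Particles that recycle to the surface would also be exposed. Rapid uptake followed by slow penetration could then give the same smooth rise and plateau as slow uptake, and preimmune serum cannot distinguish them.

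Antibody may reach older endosomes inefficiently, so a long surface stay remains plausible. However, nothing in this design locates the virus, and your next project depends on that location.

I would conclude with reasonable confidence that infectious virus escapes neutralisation with a half-time of about two hours, with a real risk that internalisation is considerably faster. Before committing the project, I would make two additions. Run the series with serum applied on ice and washed away before rewarming, confirming that time-zero neutralisation still works, and stain surface versus total capsid before and after detergent permeabilisation of aldehyde-fixed cells. If both show virus remaining outside for about two hours, pursue surface residence. If they show early uptake, the delay probably lies inside the cell.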